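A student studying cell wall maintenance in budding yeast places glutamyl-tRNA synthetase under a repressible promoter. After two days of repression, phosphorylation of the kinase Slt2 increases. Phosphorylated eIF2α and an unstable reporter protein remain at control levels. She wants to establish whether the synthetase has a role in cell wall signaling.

**1. What do her controls establish about the translation rate?**

They cannot exclude a severe defect. Translation can slow without eIF2α phosphorylation, and reporter abundance reflects both production and destruction. Comparable markers can miss a roughly threefold slowdown in human cells, although that evidence is sparse and does not predict what yeast will do.

**2. What should she measure next?**

She should pulse repressed and control cultures with [³⁵S]methionine/cysteine at two days, without starving them, and count acid-precipitable label per cell. A culture fully blocked with cycloheximide supplies background. The fraction of synthesis remaining is (repressed − background)/(control − background). Any comparison synthetase needs its own measurement, however similar its depletion.

**3. If synthesis is reduced, how can she test whether that explains the signal?**

She should bracket the reduction with cycloheximide throughout two days, renewing drug and medium daily, and confirm with a mechanistically different inhibitor active in yeast. She then compares phosphorylated Slt2, total Slt2 and their ratio. Reproducing the increase means slower translation could explain it. Failure makes general inhibition an unlikely cause without proving a direct signaling role.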